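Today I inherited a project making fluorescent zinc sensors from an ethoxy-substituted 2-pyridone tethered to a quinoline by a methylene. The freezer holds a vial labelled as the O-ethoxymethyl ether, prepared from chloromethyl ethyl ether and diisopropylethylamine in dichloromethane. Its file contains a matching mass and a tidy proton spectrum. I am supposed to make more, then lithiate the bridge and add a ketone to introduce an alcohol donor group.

Nothing in that file tells me which atom carries the protecting group. With this reagent, dichloromethane can favour nitrogen, and the textbook remedy of silver carbonate can eliminate O-alkylation altogether. Dichloromethane does sometimes give useful O-ether, however, and the precedent is sparse, so I need to measure.

I will locate the acetal methylene in a carbon spectrum. Near 91 ppm, the label stands. At 71–78 ppm, I probably have the N-isomer, and I will seek HMBC correlations to both carbons next to nitrogen. Watching for colour with LDA would settle nothing, since the N-isomer can go wine-purple yet yield no adduct.

If the label is wrong, I will remake the compound before attempting lithiation. My trial will use 0.3 M pyridone in dry DMF, 2 equivalents of diisopropylethylamine and 3 of chloromethyl ethyl ether, handled as a volatile carcinogen. After 3 hours at room temperature and a water/ethyl acetate workup, I will check the crude ratio, separate on silica and test the verified O-ether with my ketone.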